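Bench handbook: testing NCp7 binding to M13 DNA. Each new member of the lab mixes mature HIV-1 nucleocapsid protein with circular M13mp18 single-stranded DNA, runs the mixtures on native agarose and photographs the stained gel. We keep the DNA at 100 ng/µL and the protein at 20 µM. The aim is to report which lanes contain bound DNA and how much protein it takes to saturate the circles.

1. Dilute the DNA to 1 ng/µL, about 3 µM nucleotides. Concentrated mixtures can aggregate even at the correct protein ratio.
2. Use 100 mM NaCl and 1 mM magnesium, pH 7.4, because low salt or missing magnesium favours aggregation.
3. Titrate from zero to 0.6 µM protein, incubating for 30 minutes at 37 °C. This brackets maximal compaction, near one protein per 8–10 nucleotides.
4. Run a 25 cm, 1% agarose gel in 0.5× TBE at 3 V/cm for 17–18 hours to resolve the complexes, then stain. Mark any linear contaminant in the control so that nobody mistakes it for a complex.
5. **Score a band ahead of free DNA as bound.** NCp7 shrinks each loose coil enough to outweigh the added mass and lost charge, so looking only for retardation misses this binding.
6. Record smears and well signal separately, because they reflect a later step in which particles fuse.
7. Dilute both partners together as a check, which should favour the fast band. Confirm individual particles by atomic force microscopy.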